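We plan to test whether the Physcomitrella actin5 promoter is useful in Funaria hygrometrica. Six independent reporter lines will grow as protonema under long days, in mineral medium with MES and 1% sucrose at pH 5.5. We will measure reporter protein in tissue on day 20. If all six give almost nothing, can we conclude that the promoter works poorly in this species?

All six lines share one medium and one endpoint. When a shared condition depresses output, every replicate fails together, and their agreement can be mistaken for evidence against the construct.

Your shared condition is almost three weeks in sucrose. Even in Physcomitrella, where this promoter works well, illuminated cultures with 1% sucrose can lose essentially all their product by then, despite normal levels at one week. The reason is unknown, so its relevance to Funaria remains a suspicion. Still, a test that the promoter could fail in its own species can't justify rejecting it in another.

Grow the lines without sugar, keeping sucrose only as a comparison, and assay three cultures per line and condition on days 7, 14 and 20. If sugar is responsible, product should persist in the sugar-free cultures while dwindling in the others. To see whether output can be raised, include a sugar-free group with 10 µM of the auxin 1-naphthaleneacetic acid. Judge it by measured reporter, since in Physcomitrella sugar and auxin both induce caulonema while moving product in opposite directions.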